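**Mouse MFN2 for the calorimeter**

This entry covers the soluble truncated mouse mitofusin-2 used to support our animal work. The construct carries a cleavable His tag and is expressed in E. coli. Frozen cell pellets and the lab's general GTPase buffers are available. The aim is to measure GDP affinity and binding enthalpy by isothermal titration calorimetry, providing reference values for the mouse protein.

Make dedicated high-salt, magnesium-free buffers for everything before gel filtration. In general GTPase buffer, with 400 mM salt and 5 mM MgCl₂, human MFN2 stays bound to host nucleotide and is predominantly dimeric, leaving fewer sites to titrate. The remedy is established only for one human construct and its point mutants, so steps 1 and 7 test whether it suits mouse protein.

1. Measure carryover in a small conventional preparation. Denature it and look for GDP and GTP by ion-pair reversed-phase HPLC at 254 nm. Relatives differ, and MFN1 needs no stripping.
2. If nucleotide is present, proceed at 4 °C and pH 7.5, adding 2.5 mM β-mercaptoethanol through step 5. Change salt and magnesium together, because their separate roles are unresolved.
3. Disrupt cells in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I. Do not supplement the DNase with magnesium, which helps hold nucleotide in place.
4. Wash on Ni-NTA with 20 mM HEPES, 1 M NaCl and 30 mM imidazole, and elute with imidazole increased to 300 mM. The salt probably loosens dimers while washing carries nucleotide away.
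5. Dialyze overnight with protease against 20 mM HEPES and 800 mM NaCl, allowing time for slow release. Remove the protease, apply to Ni-NTA in dialysis buffer, and recover with wash buffer to leave the tag behind.
6. Exchange by gel filtration into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂ to restore binding conditions. Omit the usual 1 mM DTT, which disturbs calorimetric baselines.
7. Repeat the HPLC, because monomers may contain GDP. Confirm a stable, unaggregated monomer near 50 kDa by gel filtration with light scattering. Longer washing and dialysis are sensible but untested responses to residual nucleotide.
8. Begin with 80 µM protein and 1–2 mM GDP in the syringe. Rely on HPLC for occupancy, since empty protein can fit below one site.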